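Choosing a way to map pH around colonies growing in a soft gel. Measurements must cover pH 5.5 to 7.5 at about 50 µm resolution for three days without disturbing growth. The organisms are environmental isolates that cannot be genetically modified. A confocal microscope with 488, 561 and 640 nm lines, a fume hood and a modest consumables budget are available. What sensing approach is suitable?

I'd embed ratiometric sensor beads: 1 to 3 µm silica carrying covalently bound fluorescein and a far-red reference dye. Fluorescein's pKa of about 6.4 suits your range, and the beads stay outside cells.

- Buy them, or label amino-silica with both NHS ester dyes at pH 8.3 and wash thoroughly.
- Mix about 10⁸ beads/mL into the gel before pouring.
- Image sequentially at 488 and 640 nm at low power, averaging ratios in 50 µm bins.
- Calibrate in the same gel and medium from pH 5 to 8, on days zero and three.
- Use bead-free colonies to check growth and autofluorescence, and minimize buffering, which flattens gradients.

To skip the chemistry, use 70 kDa dextran carrying both fluorescein and tetramethylrhodamine (about 0.1 mg/mL), although some isolates degrade dextran.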